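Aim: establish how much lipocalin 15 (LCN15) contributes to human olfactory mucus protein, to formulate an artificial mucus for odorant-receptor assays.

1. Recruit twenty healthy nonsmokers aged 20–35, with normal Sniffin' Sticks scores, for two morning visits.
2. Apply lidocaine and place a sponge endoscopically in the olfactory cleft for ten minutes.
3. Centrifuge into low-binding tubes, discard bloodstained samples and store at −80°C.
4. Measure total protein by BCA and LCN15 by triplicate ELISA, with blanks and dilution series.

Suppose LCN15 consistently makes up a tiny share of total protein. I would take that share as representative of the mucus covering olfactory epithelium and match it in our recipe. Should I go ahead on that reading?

I start with how much mucus is there to collect. A film roughly 10 to 30 micrometres thick, over the one or two square centimetres a sponge touches, amounts to about one to six microlitres. A sponge left for ten minutes can take up many tens of microlitres or more. Most of the sample could therefore be fluid that arrived after placement, whether wicked from neighbouring respiratory mucosa, secreted in response to irritation or leaked from plasma.

Dilution by the lidocaine solution would not by itself alter the share, because LCN15 and total protein would fall together. Incoming protein would alter it. Plasma contains roughly 70 mg/mL, against perhaps 5 to 10 in mucus, so just five microlitres of leakage could bring in around ten times the protein of the original film. Discarding bloodstained samples would not catch this, because plasma can leak without red cells. Respiratory glands would add lysozyme, lactoferrin and other proteins. Since LCN15 is associated with Bowman's glands beneath the olfactory epithelium, it could be abundant locally yet scarce in the sponge, unless those glands kept pace.

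Other explanations worry me less. Young donors with normal smell are unlikely to have extensive loss of olfactory epithelium, and endoscopy makes gross misplacement unlikely. The dilution series should expose ELISA saturation or matrix interference, while low-binding tubes limit storage losses. None of these safeguards shows where the fluid came from, however, and agreement between visits could simply reflect the same collection bias twice.

I would not match the recipe to this figure yet, as I think there is a substantial risk that it understates the native share. In a subset of donors, I would first compare the sponge with a microlitre-scale sample taken from the olfactory surface by seconds of gentle contact. I would also measure albumin and lysozyme in both, and adopt the tiny share only if it persists where plasma and respiratory contributions are low.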